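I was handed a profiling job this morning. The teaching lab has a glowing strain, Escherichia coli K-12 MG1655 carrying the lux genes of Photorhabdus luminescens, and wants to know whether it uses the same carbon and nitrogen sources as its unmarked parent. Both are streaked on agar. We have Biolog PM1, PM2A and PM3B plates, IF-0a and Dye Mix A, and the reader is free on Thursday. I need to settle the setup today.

The cells going into the wells are E. coli, and Photorhabdus supplied only the genes for light production. That decides the fluid.

If I were profiling Photorhabdus itself, I would worry about false negatives. IF-0a is reported to inhibit its growth and respiration, and the strains examined could not use inorganic nitrogen. I would then switch to ammonium-free M9 salts, with a little Casamino Acids for carbon plates and mannose for nitrogen plates. A lux reporter gives me no reason to expect either trait. MG1655 is routinely profiled in IF-0a and grows on ammonium.

So I will follow Biolog's usual E. coli protocol. I will suspend both strains in IF-0a with Dye Mix A at the standard density, add the prescribed carbon source for PM3B, and dispense 100 µL per well. Each strain gets triplicate plates under identical incubation conditions. I will judge each substrate against its plate's negative control, then compare the reporter's curves with the parent's. I can book Thursday as planned.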